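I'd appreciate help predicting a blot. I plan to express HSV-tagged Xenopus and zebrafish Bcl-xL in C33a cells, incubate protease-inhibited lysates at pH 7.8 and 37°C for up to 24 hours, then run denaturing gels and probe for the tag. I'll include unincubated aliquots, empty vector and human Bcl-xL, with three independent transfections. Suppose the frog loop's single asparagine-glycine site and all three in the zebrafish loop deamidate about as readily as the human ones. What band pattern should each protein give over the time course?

Each deamidation converts asparagine to aspartate or isoaspartate, adding a negative charge and only one dalton. Your first question is therefore whether a denaturing gel will show it, since for most proteins it would not. Human Bcl-xL does shift upward, probably because extra charge in its acidic, flexible loop alters SDS binding. The frog and fish loops differ in sequence, so the spacing may differ, but losing the shift altogether seems less likely for the same modification in the corresponding region. A long gel run will help separate close bands.

The other consideration is whether 24 hours is enough. Flexible asparagine-glycine sites have half-lives of roughly one to a few days under these conditions, depending on buffer. That should give visible but incomplete conversion, with the multiply modified forms lagging behind.

I would expect each protein to start mainly as its fastest band, perhaps with a faint upper band from deamidation in the cells. Frog Bcl-xL should become a doublet, with one slower band growing at the expense of the original. Zebrafish Bcl-xL should lose its starting band fastest and develop a ladder of up to four bands, representing zero to three deamidations. The singly modified form will rise first, the top band may be faint at 24 hours, and neighbouring forms may merge or broaden. Human Bcl-xL should give up to three bands, representing zero, one and two deamidations. Total signal per lane should stay roughly constant, and empty vector should show no specific bands.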